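A hurried reader of a bone graft section would call every round hole a fat cell. Yet in grafts grown from cells implanted in gel, the holes can lack fat entirely, and are probably leftover gel. Only stains for lipid and a fat-cell protein settle their identity.

Plant geminiviruses invite a similar mistake. Their particles consist of two fused shells, but two unfused shells can give much the same outline. Counting all pairs overstates correct assembly, so microscopists look for a straight, full-width junction. In both cases, a simple shape has more than one origin.

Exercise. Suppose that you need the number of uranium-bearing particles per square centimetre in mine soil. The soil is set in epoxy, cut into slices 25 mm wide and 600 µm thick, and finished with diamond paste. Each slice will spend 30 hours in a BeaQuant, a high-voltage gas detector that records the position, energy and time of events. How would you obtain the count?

Solution. The map will offer only spots, and a spot says little about its source. In a mixed material, unrelated objects can leave the same mark and be counted together. Here the counterparts of gel holes and unfused shells are dust and surface air pockets, which produce counts without radioactivity, probably through charge buildup and discharge. Including them would exaggerate the contamination.

Air pockets can give weak spots in sections thicker than about 100 µm, so polish below that if possible, and blow off dust. Spectra do not reliably expose pockets, and moving the slice fails because they travel with it. The distinguishing property is timing. Divide each spot's events into about 25 equal time bins, keeping the earliest data. Real particles are steady within counting noise, pockets tend to rise for 4–10 hours and level off, and dust or electronic discharges tend to fade. Count the steady sources, and list probable artifacts and spots too sparse to judge separately.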